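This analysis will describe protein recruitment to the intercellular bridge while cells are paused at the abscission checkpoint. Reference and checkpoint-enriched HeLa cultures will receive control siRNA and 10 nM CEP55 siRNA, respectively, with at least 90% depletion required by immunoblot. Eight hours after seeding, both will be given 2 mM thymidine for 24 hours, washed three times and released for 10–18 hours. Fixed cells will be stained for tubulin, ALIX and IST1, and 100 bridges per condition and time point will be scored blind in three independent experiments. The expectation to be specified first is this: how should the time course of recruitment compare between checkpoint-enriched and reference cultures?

I'll check the timing first. HeLa cells reach cytokinesis roughly 10–13 hours after thymidine release and normally cut their bridges within another one to three hours, so the window is reasonable, although late reference bridges will be stragglers.

What worries me more is why the depleted cells accumulate. CEP55 is the midbody adaptor that binds ALIX and TSG101, which bring in ESCRT-III proteins, including IST1. At 90% depletion or more, at most about a tenth of that adaptor remains. For recruitment to stay normal, this remnant or alternative routes would have to compensate almost fully, but then bridges would hardly accumulate. The enrichment therefore comes from breaking the recruitment being measured. Bridges lasting many hours, against the normal one to three, will dominate the later samples without demonstrating a checkpoint pause.

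I expect reference bridges to acquire ALIX, then IST1, and resolve. CEP55-depleted bridges should show weak or absent ALIX and much reduced IST1 throughout 10–18 hours, with little catching up and some regression into binucleate cells. That would show CEP55 dependence and cannot be read as checkpoint timing. I would instead keep CEP55 intact, sustain the checkpoint through partial Nup153 depletion, and confirm that acute Aurora B inhibition lets those bridges complete abscission.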